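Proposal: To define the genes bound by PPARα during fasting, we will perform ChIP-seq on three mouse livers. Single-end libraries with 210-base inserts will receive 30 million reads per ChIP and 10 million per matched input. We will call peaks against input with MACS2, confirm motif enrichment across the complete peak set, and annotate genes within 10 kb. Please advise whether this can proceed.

Review: Your threshold rests on a separate, shallower library, and your quality check pools everything that passes it. An underestimated baseline lets weak false calls through, while a pooled check can succeed on the strong true ones alone.

In MACS2, the input determines the local baseline. With liver ChIP it can increase the peak count severalfold, probably by falling below the ChIP's real background in places. How often this occurs is unknown. Your best PPARα sites could still deliver excellent motif enrichment while much of the gene list came from noise.

Please amend the plan so that the input is tested before it is trusted. Call each liver with and without `-c`, both times using `--nomodel --extsize 210 -q 0.05`, and report the counts after blacklist removal. Split the peaks into shared and run-specific groups. For each group, give summit coverage relative to the flanks and motif frequency relative to matched random regions. Proceed with input if it chiefly removes artifacts or contributes credible sites. Should its additions be mostly flat and lacking the motif, annotate the no-control peaks instead, excluding those mirrored by an input pileup.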